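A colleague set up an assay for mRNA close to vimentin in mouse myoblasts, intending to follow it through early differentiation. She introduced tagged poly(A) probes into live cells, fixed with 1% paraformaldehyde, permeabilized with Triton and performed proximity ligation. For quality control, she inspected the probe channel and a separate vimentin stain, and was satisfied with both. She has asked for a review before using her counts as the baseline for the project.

Her checks show that RNA and vimentin are present, but they cannot show how efficiently contacts become puncta. Paraformaldehyde can pass both checks and still depress the ligation readout, so this baseline may be too low. Moving to a cytoskeleton-stabilizing buffer would not be expected to help.

With probes hybridized in living cells, the protein partner should govern fixation. For vimentin, that means a 15-minute recovery in medium, 10 minutes of cold methanol and 2 minutes of cold acetone. The usual worry is RNA extraction, yet signal from prebound probes shows no detectable loss with this treatment.

The advantage is not established for her antibody and cells, so she should measure it. She should process both preparations in parallel, image about 30 whole cells from each, calculate puncta per unit probe volume, and repeat. Each preparation needs an untagged-probe control, with about 0.2% or less of probe volume overlapping puncta, and a nearly blank control treated with 6 mM acrylamide for 4 hours. The baseline should come from whichever preserves RNA and filaments while giving the strongest specific ligation signal.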